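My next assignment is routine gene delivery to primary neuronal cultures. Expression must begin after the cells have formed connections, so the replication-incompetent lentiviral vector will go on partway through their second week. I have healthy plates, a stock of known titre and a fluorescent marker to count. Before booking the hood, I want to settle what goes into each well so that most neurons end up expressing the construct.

Established neurons sit within a hyaluronan network that seems to hinder incoming vector, so plain addition would leave some transducible cells unmarked. I'll open that network with hyaluronidase, freshly made in complete medium at triple strength and added warm as a third of the final volume, immediately before the vector. Both then remain for a minimum of 48 hours. A final 10–30 U/mL should improve delivery without measurably reducing survival, and I'll take 30 for coverage, going no higher. The evidence is slim, so undigested sister wells will tell me whether labelling, health or my readout changes.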